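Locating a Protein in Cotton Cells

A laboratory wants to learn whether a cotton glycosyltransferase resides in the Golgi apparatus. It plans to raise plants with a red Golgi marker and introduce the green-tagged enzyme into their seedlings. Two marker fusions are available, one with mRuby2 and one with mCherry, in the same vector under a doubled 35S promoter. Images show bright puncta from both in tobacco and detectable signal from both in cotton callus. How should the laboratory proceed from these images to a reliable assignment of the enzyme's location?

The assignment depends on a marker that is still visible after regeneration, which neither set of images establishes. Variants of one color can diverge as cotton cells differentiate. G3GFP, sfGFP and Clover are all strong in callus, yet G3GFP alone of the three turns pale in somatic embryos. Among reds, mRuby2 goes from weak to barely detectable, whereas mCherry persists.

1. Choose mCherry for the marker and sfGFP or Clover for the enzyme. Although tdTomato is brighter and useful for screening, its doubled size is a drawback in fusions.
2. Treat the tobacco images as evidence only that the constructs work. Regenerate any untested variant beside a proven one, keeping the vector and promoter identical.
3. Image several independent lines as callus, as stage-matched embryos at about four months, and as regenerated organs. This is the decisive step. Fix the settings within each color, subtract empty-vector background, and divide candidate brightness by reference brightness. A ratio that falls across lines implicates the variant. Doubled 35S can drive strong signal in these embryos, so investigate the promoter or tissue if both reporters fade.
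4. Check dim material by PCR and western blot before calling it untransformed or silenced. Prefer young tissue for green imaging, because old leaves can look dim despite abundant protein.
5. Confirm that fluorescence segregates with the transgene in the progeny.
6. Infiltrate the green-tagged enzyme construct into cotyledons of the validated marker line. Isolate protoplasts after two to three days and assess overlap in cells showing both colors. Expect these to be a small minority, though far more common than after infiltrating two constructs together.

The brightness rankings are qualitative, come from one cultivar, and may include insertion effects. The comparison in step 3 shows whether they hold in the laboratory's own material.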